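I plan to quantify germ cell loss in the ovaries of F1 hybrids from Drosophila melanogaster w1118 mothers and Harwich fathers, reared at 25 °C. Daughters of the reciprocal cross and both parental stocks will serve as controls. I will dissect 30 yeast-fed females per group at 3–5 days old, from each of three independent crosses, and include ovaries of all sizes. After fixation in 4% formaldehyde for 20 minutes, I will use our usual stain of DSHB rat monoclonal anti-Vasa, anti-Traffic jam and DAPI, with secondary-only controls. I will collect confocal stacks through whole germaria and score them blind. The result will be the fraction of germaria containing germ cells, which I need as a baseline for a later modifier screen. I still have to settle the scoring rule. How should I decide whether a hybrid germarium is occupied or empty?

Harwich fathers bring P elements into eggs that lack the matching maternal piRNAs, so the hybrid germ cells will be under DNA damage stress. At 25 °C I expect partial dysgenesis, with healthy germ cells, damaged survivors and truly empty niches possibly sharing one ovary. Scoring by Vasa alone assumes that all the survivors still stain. That is a reasonable assumption, since Vasa marks germ cells throughout the germarium and is the usual way to find survivors of P element dysgenesis. The word hybrid would worry me if it meant two species, because a monoclonal can fail to bind a diverged protein. Harwich and w1118, however, are two stocks of D. melanogaster, so Vasa from either parent should be recognized. I am already staining both stocks and the reciprocal daughters, which will expose a failed reagent.

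I will go ahead with the planned stain. One intact cell with cytoplasmic Vasa above background anywhere in the stack makes a germarium occupied, and a germarium with no such cell is empty. To keep small, collapsed germaria in the denominator, I will find them with Traffic jam and DAPI before viewing the Vasa channel. I will also fix the threshold from the controls before scoring blind. Averaging the occupied fraction by female within each of the three crosses will then give a sound baseline for the modifier screen.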